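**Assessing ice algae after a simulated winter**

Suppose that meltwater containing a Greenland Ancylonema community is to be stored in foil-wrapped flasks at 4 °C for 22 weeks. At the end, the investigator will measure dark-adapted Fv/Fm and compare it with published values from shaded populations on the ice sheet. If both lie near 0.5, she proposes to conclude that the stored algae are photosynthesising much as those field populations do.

The storage time is the decisive detail. By five months at 4 °C, this community has no measurable photosystem II electron transport, although its Fv/Fm is still approximately 0.5. Active shaded populations reportedly give a similar figure, but that benchmark is uncertain, and equal potential efficiency does not imply equal electron flow.

Activity is tested with a rapid light curve, recorded on the same sample as the ratio at every visit, including the first day. Following a minimum of 5 minutes in darkness, the sample receives nine 20-second irradiance steps between 0 and 3,480 µmol photons m⁻² s⁻¹. Each yields a relative transport rate:

rETR = 0.5 × E × (Fm′ − F)/Fm′.

Here E is irradiance, and F and Fm′ are fluorescence before and during a saturating pulse. The curve's maximum is judged against its initial value.

A flat response is accepted only after measuring a filtered blank and an active suspension diluted to the same raw signal. The investigator should omit the inference from field values and claim photosynthesis only where her curves demonstrate transport.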